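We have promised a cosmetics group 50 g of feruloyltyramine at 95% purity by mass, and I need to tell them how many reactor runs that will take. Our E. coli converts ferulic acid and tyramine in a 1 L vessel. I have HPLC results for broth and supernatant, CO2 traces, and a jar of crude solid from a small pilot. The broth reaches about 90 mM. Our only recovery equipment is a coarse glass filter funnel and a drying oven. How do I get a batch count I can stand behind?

At 313 g/mol, 90 mM is about 28 g/L, so two runs could just suffice, provided the broth filters. Keep that crude solid out of the reactor. Seeding with crude or pure product lowers supersaturation but can blind the filter, and it neither raises the titer nor prevents the respiration dip. Base your count on one full run done as follows.

1. Express the enzymes in defined salts medium at pH 7. At an OD600 of 50–75 and 22–28 °C, feed ferulic acid at about 5 mM/h with 10% excess tyramine.
2. Let the product nucleate unaided. Expect the dissolved level to approach ten times its solubility before settling near 0.2 mM.
3. Watch the carbon transfer rate. A fall of about half that recovers within five hours needs no action. A lasting fall with accumulating substrate calls for a slower feed if early, or harvest if late.
4. Assay the supernatant, and assay whole broth after dissolving its solids in pH 11 buffer. Precipitated product is total minus dissolved.
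5. Vacuum-filter the fresh broth through 16–40 µm sintered glass. Do not save batches for pooling, because more than two days at 4 °C makes filtration much worse.
6. Wash once or twice with 30–50 mL of 2% HCl, dry and weigh. Assay the whole filtrate for losses.
7. Assay a weighed portion of cake against a standard. Mass purity is product mass divided by sample mass. HPLC area alone misses salts and cell debris.
8. If purity meets 95%, divide 50 g by the dry cake mass per run and round up. Allow time for a spare run.

The case against seeding rests on limited, qualitative evidence. If unseeded runs fail, you can test seeds against an unseeded control, judging by filtration time and recovery.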